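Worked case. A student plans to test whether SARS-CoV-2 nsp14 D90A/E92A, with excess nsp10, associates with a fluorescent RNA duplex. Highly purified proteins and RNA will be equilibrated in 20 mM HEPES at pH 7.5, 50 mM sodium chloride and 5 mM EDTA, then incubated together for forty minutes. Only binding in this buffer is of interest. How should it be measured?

The design leaves a substrate with a disabled enzyme and expects it to survive. Any remaining catalysis can consume a ligand over such an incubation, provided that the reaction has everything it requires. For this mutant the evidence is divided: with magnesium and nsp10, it can slowly release 2-aminopurine, while other laboratories see no cleavage by FRET or gels. Work in magnesium therefore calls for checking the subunits singly and combined.

This buffer, however, supplies no divalent metal, and EDTA sequesters traces. Even wild-type nsp14 needs that metal to cut RNA, so residual exonuclease activity cannot operate.

An ordinary mobility-shift assay will serve. Hold the RNA concentration low and constant, titrate the complex, separate bound from free RNA on a native gel, and plot the shifted fraction against protein concentration.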